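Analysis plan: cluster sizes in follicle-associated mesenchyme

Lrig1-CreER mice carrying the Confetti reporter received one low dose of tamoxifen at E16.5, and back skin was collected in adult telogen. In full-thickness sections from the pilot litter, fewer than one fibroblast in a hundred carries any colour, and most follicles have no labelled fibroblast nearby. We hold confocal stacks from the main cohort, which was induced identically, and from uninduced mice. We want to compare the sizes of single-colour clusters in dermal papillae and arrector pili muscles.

We will score the two structures directly and interpret their clusters as descendants of the upper, Lrig1+ lineage.

The expected territory would need widening if induction were efficient. Under those conditions, an E16.5 trace also marks many dermal sheath cells, reticular fibroblasts and occasional Sca1+ cells in the adipocyte layer. Our pilot puts labelling below one percent, however. Such sparse induction marks mainly arrector pili and dermal papilla, so the conventional scoring scheme fits.

1. We will identify every complete papilla and muscle in each stack with the reporter channels hidden.
2. We will restore those channels and define a cluster as one or more adjoining cells of a single colour.
3. We will count nuclei per cluster, omitting clusters cut by the edge of the stack.
4. We will calculate the median cluster size for each structure in each mouse and compare the paired values, using the mouse as the replicate.

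Uninduced skin will provide the routine check for leakiness. No additional analysis of the deep layers is needed for this question.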